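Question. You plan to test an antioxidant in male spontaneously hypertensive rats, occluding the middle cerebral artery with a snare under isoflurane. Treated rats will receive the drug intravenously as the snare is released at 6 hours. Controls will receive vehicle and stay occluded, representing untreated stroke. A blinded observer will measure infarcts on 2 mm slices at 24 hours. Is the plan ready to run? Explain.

Model answer. The design lets an insult that is never lifted stand in for one that is lifted late. That works only if lifting it can do no harm. Reversal is an intervention too, and once it has stopped rescuing tissue, it may go on to add damage.

Here only the treated rats undergo reflow. Any injury from it will be charged to the antioxidant, so a useful drug could look inert or toxic. The plan is therefore not ready.

Permanent occlusion does not set an upper limit on infarct volume. In this model, release at 2 to 4 hours roughly matches it, yet release at 6 hours can give about 1.5 times as much, possibly through leakage across a damaged blood-brain barrier. Results differ between laboratories, so this needs checking locally. Keep the permanent group and add a vehicle group released at 6 hours, with anesthesia and feeding matched. Confirm reflow by eye. Compare the two control groups to detect any overshoot, and judge the antioxidant against the released one.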